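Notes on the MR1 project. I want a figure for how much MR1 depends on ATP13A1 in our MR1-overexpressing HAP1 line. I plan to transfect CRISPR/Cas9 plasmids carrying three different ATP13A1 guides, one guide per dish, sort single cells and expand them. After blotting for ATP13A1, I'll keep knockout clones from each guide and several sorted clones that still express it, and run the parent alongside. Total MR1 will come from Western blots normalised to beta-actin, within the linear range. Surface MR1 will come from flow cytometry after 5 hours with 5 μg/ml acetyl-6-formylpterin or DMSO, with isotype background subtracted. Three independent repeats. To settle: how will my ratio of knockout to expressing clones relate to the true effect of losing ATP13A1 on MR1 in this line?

The main question is whether the knockout clones differ from their controls in anything besides ATP13A1. An off-target cut could alter MR1, and single-cell cloning can fix differences in transgene expression or ploidy, since HAP1 cells readily become diploid. Any one clone could therefore mislead. To distort the overall ratio, however, such changes would have to track with ATP13A1 loss. Three unrelated guides are very unlikely to share an off-target site that affects MR1, and the expressing clones have undergone the same transfection, sorting and expansion. Clonal quirks should mainly add scatter, which the expressing clones reveal directly, while the parent shows whether cloning shifted the baseline. This variation could obscure a change of roughly 10 to 20%, but is unlikely to manufacture a twofold difference shared by all three guides.

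A second possibility is that some blot-positive controls carry an in-frame edit or one disrupted allele, reducing ATP13A1 function and pulling the ratio towards one. A substantial bias would require most controls to be functionally impaired. That is unlikely, and it would show up as a difference from the parent.

The measurements suit the question. Blots within the linear range report total MR1, and background-subtracted flow cytometry reports the surface pool. Acetyl-6-formylpterin promotes MR1 folding and exit from the endoplasmic reticulum, so the treated and DMSO samples describe different states and need not give the same ratio.

The knockout-to-expressing ratio should therefore be a fair estimate of the true effect of losing ATP13A1 in this line, with no substantial bias expected in either direction. A ratio of 0.3, for example, would mean about 70% less MR1. It is best reported separately for total, basal surface and ligand-induced surface MR1, with each guide shown and the uncertainty taken from the spread between clones.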